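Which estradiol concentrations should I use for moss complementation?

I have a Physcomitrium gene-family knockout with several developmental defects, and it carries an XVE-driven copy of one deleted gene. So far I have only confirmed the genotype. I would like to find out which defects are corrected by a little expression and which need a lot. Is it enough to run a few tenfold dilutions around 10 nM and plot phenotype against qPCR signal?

Moss with this switch can go from null to nearly normal at less than 1 nM β-estradiol, and successive developmental states can be just one doubling apart. Dilutions centred on 10 nM could put every transition you care about into a single gap.

I would use a solvent control, six low doses (0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM) and two high ones (5 nM and 1 µM). Lines vary enormously, so don't conclude that yours has levelled off or cannot be rescued until you have seen 1 µM. If that beats 5 nM for expression or rescue, fill in from 1 nM upward. The low doses are based on just one construct, so follow up with twofold steps wherever your plants change.

Let morphology define the thresholds, and report their order by dose. At the bottom of the range, qPCR may barely detect the transcript even when colonies clearly differ. Use it higher up, dividing transgene abundance by the wild-type sum for the family, since maximal induction may still fall short of that sum. Also check that uninduced colonies look null and treated wild type looks normal.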